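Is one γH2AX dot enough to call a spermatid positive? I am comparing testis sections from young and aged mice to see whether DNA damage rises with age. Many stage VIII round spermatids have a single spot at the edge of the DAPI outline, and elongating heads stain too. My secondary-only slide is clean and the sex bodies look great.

Find out where that dot sits first. Anti-γH2AX might cross-react with the developing acrosome, although this is unproven and some labs see no such dots. Secondary-only slides lack the antibody in question, and sex bodies cannot tell you what else it binds. Add fluorescent peanut agglutinin and inspect individual confocal planes, stage by stage. Only where γH2AX tracks the acrosome, exclude the acrosome plus a margin for optical blur from your DAPI outline. Don't dismiss the elongating heads, because they contain real γH2AX around steps 9–12. Compare ages at matching steps.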